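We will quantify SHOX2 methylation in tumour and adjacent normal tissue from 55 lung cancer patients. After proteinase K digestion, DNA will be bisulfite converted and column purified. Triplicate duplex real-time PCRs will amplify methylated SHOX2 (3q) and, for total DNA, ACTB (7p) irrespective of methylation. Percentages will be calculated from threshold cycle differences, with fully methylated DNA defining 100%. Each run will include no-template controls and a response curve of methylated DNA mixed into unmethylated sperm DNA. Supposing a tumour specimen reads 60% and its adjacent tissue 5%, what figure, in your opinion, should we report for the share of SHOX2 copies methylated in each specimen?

Your calculation measures methylated SHOX2 per copy of ACTB, scaled to the fully methylated standard. Reading that as a share of SHOX2 copies works for material like normal blood or sperm DNA, where the two loci are present in equal numbers. The method silently relies on that equality, and your mixing curve can confirm linearity without ever testing it.

Adjacent normal lung should meet the assumption, but lung tumours often do not. Gain of 3q is common, particularly in squamous carcinomas, and 7p is also frequently gained, particularly in adenocarcinomas. The true share is the reading divided by the specimen's SHOX2 to ACTB copy ratio.

A ratio of 1.1 would hardly matter, but ratios of 1.5 to 2 are quite plausible with 3q gain, even after dilution by stromal cells. For illustration, a specimen containing half normal cells and half tumour cells with six SHOX2 and two ACTB copies has a ratio of 2, so your 60% would really be 30%. Conversely, excess 7p giving a ratio of 0.75 would make it 80%. Some tumours could even read above 100%. These errors are unlikely to erase a twelvefold difference from adjacent tissue, but they substantially change the figure you want.

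I would report about 5% for the adjacent tissue, provided it is essentially free of tumour. For the tumour, the share cannot be determined from this assay, and 60% will be an overestimate if 3q is gained relative to 7p. Report it as "methylated SHOX2 relative to ACTB, 60% of the fully methylated control". To obtain the share, normalise to a methylation-independent, CpG-free amplicon within SHOX2 on the same converted DNA, or measure the copy ratio by digital PCR and divide by it. The result will describe the whole specimen, including its non-tumour cells.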